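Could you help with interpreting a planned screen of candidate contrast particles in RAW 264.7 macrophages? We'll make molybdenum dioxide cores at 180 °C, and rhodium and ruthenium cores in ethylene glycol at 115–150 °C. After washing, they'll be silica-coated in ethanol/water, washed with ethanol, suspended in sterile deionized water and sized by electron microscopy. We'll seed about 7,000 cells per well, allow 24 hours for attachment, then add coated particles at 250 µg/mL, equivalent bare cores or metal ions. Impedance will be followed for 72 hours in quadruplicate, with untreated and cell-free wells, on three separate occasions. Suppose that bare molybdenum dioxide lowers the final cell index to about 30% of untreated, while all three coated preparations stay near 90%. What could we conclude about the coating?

The obvious reading is that silica coating greatly reduces the harm molybdenum dioxide does to these macrophages. At an equivalent core dose, the cell index rises from about 30% to about 90% of untreated, and your cell-free wells check for any signal from the particles themselves.

Since RAW 264.7 cells respond strongly to endotoxin, and sterile water need not be free of it, could contamination explain that gap? It would have to be concentrated in the bare stock, or boost the coated wells just enough to conceal serious toxicity. Neither fits well. Hot synthesis gives little opportunity for bacterial growth, and anything introduced by common water or handling should reach both bare and coated preparations. Endotoxin can alter spreading and slow proliferation, but modest contamination is a poor explanation for a 70% loss confined to the bare particles. Masking would also require activation to offset toxicity almost exactly, while leaving three different coated materials at the same level. Endotoxin would matter much more if you were measuring cytokines.

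The straightforward reading therefore holds. The coating largely protects against molybdenum dioxide's effect on cell number and adhesion, and all three coated particles are well tolerated by this measure at 250 µg/mL over 72 hours. Your ion wells will help indicate whether reduced dissolution is a plausible reason, and the bare rhodium and ruthenium wells will show whether those cores needed protection too.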